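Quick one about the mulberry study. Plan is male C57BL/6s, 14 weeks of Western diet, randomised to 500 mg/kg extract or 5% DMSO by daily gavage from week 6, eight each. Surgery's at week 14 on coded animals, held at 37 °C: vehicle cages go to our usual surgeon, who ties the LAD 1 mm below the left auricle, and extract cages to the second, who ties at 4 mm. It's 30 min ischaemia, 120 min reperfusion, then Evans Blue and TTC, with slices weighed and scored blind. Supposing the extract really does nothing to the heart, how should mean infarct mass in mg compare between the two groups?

Infarct mass begins with the muscle that loses its blood supply. A tie 1 mm below the auricle cuts off much of the anterior wall and apex. A tie at 4 mm, on a ventricle only roughly 7–8 mm long, spares the upper wall and branches arising above it. Mouse coronary branching varies, but that adds scatter, whereas this 3 mm difference is large and coincides exactly with treatment.

Thirty minutes of ischaemia then kills part of that territory. Evans Blue marks the muscle outside it, TTC marks the survivors within it, and weighing converts the pale remainder into milligrams. Nothing in that sequence corrects for the starting territory, and neither randomisation nor blind scoring removes the difference.

The extract group should therefore have a clearly lower mean infarct mass even if the extract does nothing, perhaps half the vehicle value or less as a rough estimate. Its area at risk will also be smaller. Expressing infarct as a fraction of area at risk removes much of the bias, but small territories can infarct proportionally less, and surgeon remains confounded with treatment. Both surgeons should use one ligation landmark and operate on equal numbers from each group, with area at risk reported alongside the normalised infarct size.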